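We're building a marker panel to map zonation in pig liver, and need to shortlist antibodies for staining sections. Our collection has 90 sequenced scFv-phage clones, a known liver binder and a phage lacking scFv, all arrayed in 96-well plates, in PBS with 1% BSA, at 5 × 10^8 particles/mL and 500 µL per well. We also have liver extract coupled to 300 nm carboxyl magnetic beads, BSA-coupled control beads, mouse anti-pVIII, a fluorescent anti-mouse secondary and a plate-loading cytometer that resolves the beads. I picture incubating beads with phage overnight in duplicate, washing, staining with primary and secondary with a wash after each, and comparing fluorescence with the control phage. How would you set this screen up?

Apart from the scFv, does anything differ between wells that could make one brighter than another? Anti-pVIII stains any phage left on a bead, so wells given more phage could look positive through sticking alone. Here, however, every clone and both controls are at 5 × 10^8 particles/mL in the same blocking buffer. The phage lacking scFv is therefore a fair baseline for all of them, and your bind, wash and stain sequence can stand.

Keep the bead dose small and constant so that bound phage are not spread too thinly. I would first run one well of each control on liver beads to confirm that they separate, using 100 µL of each. Then incubate 100 µL of every phage overnight at 4°C, in duplicate on liver and BSA beads, which takes 400 µL. Wash and stain as you planned. Shortlist clones that clearly exceed both the control phage and their own BSA-bead signal in both replicates, and let the sections establish zonation.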